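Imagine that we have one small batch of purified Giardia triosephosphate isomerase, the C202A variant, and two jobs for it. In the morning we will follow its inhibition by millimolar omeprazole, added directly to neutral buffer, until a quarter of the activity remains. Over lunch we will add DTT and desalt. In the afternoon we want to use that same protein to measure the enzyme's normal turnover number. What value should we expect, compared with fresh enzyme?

Expect a value that is far too low. You will have roughly the quarter of the activity that you had before lunch. With unacidified omeprazole and this enzyme, DTT stops the decline, but the lost activity stays lost and the thiols stay blocked. Divide that rate by total protein, and you are counting inactivated molecules as working ones.

You may have predicted full recovery because you learned that omeprazole forms a reducible disulfide in the stomach. The adduct here is probably some other bond, although a buried disulfide remains possible.

So how would you know whether a batch was fit to reuse? Give a portion 5 mM DTT and follow its activity beside DTT-free and drug-free portions. You need to see it climb, since a flat line says only that inactivation has ceased. Count thiols too, before and after 15 minutes with DTT. Spin, desalt, and use 1 mM Ellman's reagent in 5% SDS, comparing with drug-free protein handled identically.

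For our turnover number, we will set aside untreated enzyme first thing in the morning.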